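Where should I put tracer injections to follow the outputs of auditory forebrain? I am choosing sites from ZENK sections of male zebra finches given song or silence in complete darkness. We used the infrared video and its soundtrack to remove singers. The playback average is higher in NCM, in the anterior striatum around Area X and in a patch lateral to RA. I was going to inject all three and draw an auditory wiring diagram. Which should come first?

Injecting all three now could give you an auditory diagram that includes movement pathways. Finches often hop when they hear song, darkness notwithstanding, and hopping induces ZENK in the anterior striatum and lateral to RA. NCM is your safest starting point.

For the others, let the videos decide which brains you use. Have a colleague who knows neither treatments nor staining count hops, steps and wing movements over the session and the hour before. Derive a stillness limit from resting controls without consulting expression, apply it to both groups, and report who was removed. Then redo the map with awake, silent, still birds.

Be prepared to lose half or more of your listeners, though that estimate is rough and your footage will give the real rate. If a fraction p passes, getting n usable birds takes about n/p. Make up any shortfall before surgery. Regression cannot rescue groups that do not overlap in movement.

Inject where still listeners exceed still controls, even if movement also activates the site. Treat patches appearing only in movers as movement-associated.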